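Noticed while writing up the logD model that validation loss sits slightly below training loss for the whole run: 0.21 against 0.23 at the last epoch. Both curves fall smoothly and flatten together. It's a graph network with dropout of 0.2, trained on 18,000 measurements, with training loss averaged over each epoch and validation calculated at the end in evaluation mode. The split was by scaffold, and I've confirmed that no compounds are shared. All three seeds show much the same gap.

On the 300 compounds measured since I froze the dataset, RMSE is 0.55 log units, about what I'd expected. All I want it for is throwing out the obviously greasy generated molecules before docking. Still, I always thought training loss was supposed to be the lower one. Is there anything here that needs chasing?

No, nothing here needs chasing. Training loss is only expected to be the lower one when both are measured the same way, and yours differ in two respects:

1. Dropout is on for the training loss and off for validation, so the training figure comes from a handicapped network. A rate of 0.2 can easily account for a gap of 0.02.
2. Training loss is averaged while the weights are still improving, whereas validation uses the weights at the end of the epoch. This matters early on, but contributes little once the curves flatten.

Your validation scaffolds may also be slightly easier to predict, which is harmless. If you want a comparable number for the write-up, score the training set once with the final weights in evaluation mode, and it will probably come out below validation. Otherwise, a sentence in the figure caption explaining how each loss was calculated is enough.

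The 300 new compounds are your best evidence, so quote their RMSE of 0.55 as the expected performance. That is plenty good enough for removing obviously greasy molecules.

For the filter, I'd set the cutoff 0.5 to 1 log unit above the highest logD you would really accept, so that prediction error doesn't cost you borderline compounds. If your limit is 4, for example, discard anything predicted above 4.5 to 5 and get on with the docking.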